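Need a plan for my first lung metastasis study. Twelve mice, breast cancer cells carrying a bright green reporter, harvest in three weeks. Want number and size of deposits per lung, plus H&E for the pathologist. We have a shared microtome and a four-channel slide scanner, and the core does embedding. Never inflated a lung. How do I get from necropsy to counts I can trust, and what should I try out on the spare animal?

I'd use formalin-inflated lungs, paraffin step sections and anti-GFP staining (assuming your reporter is GFP). A bright reporter can stay visible after wax processing, but this varies between reporters and labs, so test yours before skipping the antibody.

Euthanise by anaesthetic overdose, since cervical dislocation can tear the trachea. Open the chest, nick the left atrium and flush 5 to 10 mL PBS through the right ventricle. Tie a 22G catheter into the trachea and slowly instil about 1 mL of 10% neutral buffered formalin, stopping when the lobe edges fill. Tie off, fix for 24 hours and transfer to 70% ethanol. Have the core embed the separated lobes flat.

Cut 5 µm sections every 200 µm through the block, keeping adjacent slides for H&E, anti-GFP with DAB and spares. If your scanner lacks brightfield, use a far-red secondary to reduce autofluorescence.

Count blinded in QuPath with a preset minimum, such as five cells. Report deposits per lung area, deposit size and percentage tumour area, with one value per mouse. Large deposits span levels, so match them between sections before totalling, and call these sampled counts. Have the pathologist check for GFP-negative tumour.

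On the spare, practise inflation with PBS, watching for leaks, then fix it and run everything through to scanning. If tumour-free, it's your negative control. Embed a pellet of your cells now as the positive, so staining works before harvest. Also scan both simply dewaxed, rehydrated and mounted with DAPI, skipping heat retrieval, which can destroy surviving fluorescence. If the pellet clearly glows, repeat on your first tumour-bearing lung, and count directly only if an adjacent anti-GFP section shows you aren't missing small or dim deposits.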